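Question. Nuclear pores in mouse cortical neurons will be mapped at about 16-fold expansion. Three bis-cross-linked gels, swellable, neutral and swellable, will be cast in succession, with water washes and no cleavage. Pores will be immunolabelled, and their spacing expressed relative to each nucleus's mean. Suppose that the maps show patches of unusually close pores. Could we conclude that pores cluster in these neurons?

Model answer. An incorrect overall expansion factor is the obvious concern, but it cancels when spacing is expressed as a ratio.

Local scale does not cancel, and here it depends on polymers synthesized within one another. Residual reactive sites on an earlier polymer can fasten it to a later one, limiting how freely either rearranges.

The sites in this experiment are vinyl groups on singly reacted bis. Ties through them probably make swelling less uniform, and a region that expands less would show crowded pores. The clusters might be real, but these maps alone would not establish it.

The experiment should be repeated with the vinyl groups consumed between castings. Each of the first two gels receives 0.2% APS and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C, followed by 30-minute water washes at 37 °C and room temperature. After confirming label survival, compare adjacent treated and untreated slices, registering each to its pre-expansion image. Clusters that persist where measured distortion is low would support a biological explanation, whereas their disappearance with treatment would suggest an artefact.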